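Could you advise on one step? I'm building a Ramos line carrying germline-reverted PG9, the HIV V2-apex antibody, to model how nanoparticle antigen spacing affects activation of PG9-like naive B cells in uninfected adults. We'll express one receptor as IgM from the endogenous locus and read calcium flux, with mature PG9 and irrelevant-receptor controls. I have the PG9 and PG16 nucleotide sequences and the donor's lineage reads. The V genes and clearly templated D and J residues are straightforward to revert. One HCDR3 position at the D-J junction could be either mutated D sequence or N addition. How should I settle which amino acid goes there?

A position at the D-J boundary has more than two candidates. Depending on how far each segment is trimmed, its codon can come from D, from added nucleotides, from J or from a mixture. A tree of your lineage reads might recover what happened in this donor, but is that what the experiment needs? Your single receptor will stand in for PG9-like cells in uninfected adults, whose rearrangements are independent and may most often carry a third residue.

Defaulting to the mature residue risks retaining an advantage selected during infection, which could shift the spacing needed for calcium flux. Defaulting to the D-encoded one assumes that this end of the segment usually survives trimming. You can avoid both assumptions by counting what people actually make.

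Take public heavy-chain repertoires from several HIV-unexposed people, as deep as possible because such long loops are rare. Pull out long HCDR3s matching the reverted D and J sequence at the same spacing, with any amino acid allowed at your position and the V-D junction unconstrained. After collapsing expanded clones, use the most frequent residue, whatever it does to binding. Check that it leads in several donors, and call the choice uncertain if matches are few or nearly tied.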